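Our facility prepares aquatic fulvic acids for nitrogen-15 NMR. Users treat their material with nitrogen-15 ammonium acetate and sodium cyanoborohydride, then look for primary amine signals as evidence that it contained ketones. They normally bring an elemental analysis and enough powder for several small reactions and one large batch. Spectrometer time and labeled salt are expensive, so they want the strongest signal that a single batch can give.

1. Express doses against oxygen, whose millimoles equal sample milligrams times oxygen mass fraction, divided by 16. This lets you transfer conditions between batch sizes.
2. Resist loading the batch with reagent. NMR depends on incorporated nitrogen, which can fall at high doses until it resembles that of an underdosed sample.
3. Screen 2 mg portions in 1 mL of anhydrous methanol under argon at 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents, with reagent-free controls. Add hydride 30 minutes after ammonium, and stir for 48 hours. Unlabeled salt keeps this cheap. Screening matters because the decline is unexplained and its generality is uncertain.
4. Evaporate, redissolve at pH 2 and perform solid-phase extraction. Work in a fume hood, as hydrogen cyanide may be released.
5. Select the dose giving both the most extracted nitrogen and the largest nitrogen-containing share of mass spectral signal. Agreement makes an ionization artifact unlikely.
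6. Prepare the nitrogen-15 batch at that dose. Allow up to 168 hours if you need higher conversion, but budget extra material because carbon recovery falls.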